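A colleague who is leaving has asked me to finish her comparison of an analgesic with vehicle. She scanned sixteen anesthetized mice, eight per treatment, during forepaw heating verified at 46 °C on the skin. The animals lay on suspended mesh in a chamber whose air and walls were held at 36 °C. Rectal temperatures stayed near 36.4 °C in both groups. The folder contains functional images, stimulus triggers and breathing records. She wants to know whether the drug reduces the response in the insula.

My first thought with anesthetized mice and painful heat is how they were kept warm. If a heated floor does all the work in a cool bore, it has to push the entire heat deficit through a little belly skin. That contact can reach the mid-40s °C with a perfectly normal rectal reading, and the ongoing noxious input might blunt the response to the paw.

Her animals were on mesh, though, with everything around them at 36 °C. They were losing little heat, and nothing supporting them was hotter than they were. There is no source for a ventral hot spot, so I can accept the temperature control and get on with the drug comparison.

I'll start by having the treatment labels masked and writing down exclusion rules for motion and unstable breathing. I'll also define the insula from an atlas now, before any activation map can influence me.

Then I'll realign the runs, register them to the template and check that the triggers line up with the acquisitions. Every animal gets the same model, containing the heat blocks convolved with a mouse hemodynamic response, plus motion and drift terms.

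Next I'll extract insular percent signal change and average it across runs to get one value per mouse. After unmasking, I'll plot all sixteen values and estimate the drug minus vehicle difference with a 95% confidence interval, using Welch's test if the distributions look reasonable. Any whole-brain maps will be secondary and corrected for multiple comparisons.

I should also compare breathing between groups, since a drug can alter the BOLD signal through its effects on physiology. In the write-up, I'll give the chamber, rectal and paw temperatures as ordinary methods details, then state how much the insular response differed and how precisely we know it.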